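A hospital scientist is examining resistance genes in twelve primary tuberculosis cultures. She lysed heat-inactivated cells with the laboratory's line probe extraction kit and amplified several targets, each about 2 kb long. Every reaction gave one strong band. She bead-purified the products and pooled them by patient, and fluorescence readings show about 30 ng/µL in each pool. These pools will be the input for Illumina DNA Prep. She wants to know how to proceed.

Most people would simply dilute the pools by concentration and make libraries.

Question 1: When would that be premature?

Answer: It is premature when genomic DNA from an untested alkaline reagent enters tagmentation, which needs double strands. Purified GenoLyse extracts can work, while Xpert extracts can fail despite high yields, so each reagent needs testing.

Question 2: Does that concern apply here?

Answer: It does not. Her input is purified PCR product, newly made as double-stranded DNA.

Question 3: What should she do?

Answer: She should dilute to the recommended input and prepare libraries with the usual quality checks.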